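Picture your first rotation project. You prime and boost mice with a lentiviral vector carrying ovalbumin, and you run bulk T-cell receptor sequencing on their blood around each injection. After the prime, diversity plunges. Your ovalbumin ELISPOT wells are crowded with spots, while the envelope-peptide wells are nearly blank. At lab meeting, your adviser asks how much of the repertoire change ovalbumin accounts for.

Sequence mice given empty vector before you answer. That matters more than anything else today, because the empty preparation can cut diversity roughly tenfold, about as much as the vaccine. Why didn't your blank wells warn you? They report one cytokine in response to the peptides you added. Diversity registers every expansion, potentially including those against other particle proteins and leftovers from producer cells.

So first, match the groups for production, dose, route and schedule. Bleed both before and after every injection, and downsample to one depth. Add a buffer group if you want to isolate handling and time.

Second, turn clonotype frequencies p into D = exp(−Σ p ln p), and take log10(D_after/D_before) for each mouse. Ovalbumin gets credit only for change beyond the controls. Equal drops don't mean that it failed.

Third, split clonotypes at 0.01%, 0.1% and 1%, and add up the frequencies in each bin. The top bin may separate groups that diversity cannot, but judge the gap against mouse-to-mouse variation.

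Fourth, look for V and J preferences and shared clonotypes that recur only in vaccinated animals. Expect little sharing, even among inbred mice. Check roughly for bystander effects by asking whether clonotypes found in every baseline sample hold steady.

Fifth, validate your candidates by sequencing cells sorted with peptide–MHC multimers. Some bulk patterns may not survive.

Sixth, restimulate cells with the whole vector preparation to catch responses that envelope peptides miss. You still need the sequenced control.

These expectations rest on few animals and one platform, so let your own controls set the magnitude, and remember that small groups can hide modest differences. And what do you tell your adviser today? Say that immunization was followed by reduced diversity, that these data cannot separate antigen from vector preparation, and that ELISPOT independently shows an ovalbumin response.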